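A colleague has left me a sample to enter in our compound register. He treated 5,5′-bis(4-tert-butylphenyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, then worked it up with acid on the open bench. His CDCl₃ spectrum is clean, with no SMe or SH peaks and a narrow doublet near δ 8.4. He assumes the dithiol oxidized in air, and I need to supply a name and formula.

Registering the disulfide could put one sulfur too many in the formula. These conditions can close a 2,2′-bis(methylthio)biaryl to a dibenzothiophene, which also lacks SH, and that downfield doublet suggests its bay protons. I will count sulfurs first by accurate mass with soft ionization. Relative to the starting material, a loss of 62.019 indicates the dibenzothiophene, 30.047 the disulfide and 28.031 the dithiol. If fragmentation is plausible, I will add sulfur analysis. I favor ring closure, but precedent is thin, so the entry waits for the measurement.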